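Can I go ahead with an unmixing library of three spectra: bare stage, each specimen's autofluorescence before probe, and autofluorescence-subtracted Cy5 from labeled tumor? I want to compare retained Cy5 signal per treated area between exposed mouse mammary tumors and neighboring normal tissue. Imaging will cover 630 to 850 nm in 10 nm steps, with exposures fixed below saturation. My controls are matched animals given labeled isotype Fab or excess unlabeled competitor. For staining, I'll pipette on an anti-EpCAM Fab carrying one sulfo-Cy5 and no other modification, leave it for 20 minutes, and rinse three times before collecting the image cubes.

The Cy5 reference will come from tumor but be used to measure normal tissue too, so the dye needs essentially the same spectral shape in both. In tumor much of it may be bound to EpCAM, while next door it may be merely trapped. Those forms could look different if the probe carried several interacting dyes, a quencher or an energy-transfer partner. With one water-soluble sulfo-Cy5 per Fab and nothing else, there is little opportunity for stacking and no cleaved form with its own spectrum. The dye is also largely insensitive to pH over the tissue range, and 20 minutes allows little degradation.

The tissues differ optically as well. Blood content and scattering can reshape emission on its way out, but hemoglobin absorbs weakly around 670 nm, and a briefly applied topical Fab stays near the exposed surface. Over such short paths I expect little distortion. Fixed exposures below saturation keep the intensities comparable, and 10 nm steps sample the emission band adequately.

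Autofluorescence is the component least likely to be uniform. Diet-derived chlorophyll products and porphyrins vary among mice, but taking each specimen's own spectrum before staining deals with that. Within a specimen, differences in brightness are fitted pixel by pixel. A difference in shape between tumor and normal tissue could still leak into the Cy5 estimate. That is a risk, though probably a small one, since exposed tissue is generally dim in the far red. It would also appear in the isotype and competitor animals, so it would not pass as specific binding. Subtracting autofluorescence from the Cy5 reference already keeps tumor background from being defined as dye.

Finally, tumor and fatty normal tissue may hold liquid differently through three rinses. That would be real retained Cy5, correctly measured, and the same controls show how much of it depends on EpCAM. Because the stated quantity is signal per treated area, the library does not have to deliver absolute concentration or receptor number.

I see no missing component that warrants a fourth spectrum. Go ahead with the three as planned.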